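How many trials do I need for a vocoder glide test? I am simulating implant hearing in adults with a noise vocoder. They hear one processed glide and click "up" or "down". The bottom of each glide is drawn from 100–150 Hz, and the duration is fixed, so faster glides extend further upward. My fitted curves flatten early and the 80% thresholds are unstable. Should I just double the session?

Listeners judge direction partly by overall pitch height, even when you randomize it. Your fastest falls reach highest and so invite "up". More trials will not remove that bias, and a constant bias term cannot describe it. Check your vocoded data for rises improving and falls worsening as the base increases.

Then change the trial. Play a reference of random direction, followed by a duplicate and a reversed version in shuffled order, and ask which was different. Give all three exactly the same frequency span, which largely removes height's pull. Report the result as discrimination, since nobody has to name a direction.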